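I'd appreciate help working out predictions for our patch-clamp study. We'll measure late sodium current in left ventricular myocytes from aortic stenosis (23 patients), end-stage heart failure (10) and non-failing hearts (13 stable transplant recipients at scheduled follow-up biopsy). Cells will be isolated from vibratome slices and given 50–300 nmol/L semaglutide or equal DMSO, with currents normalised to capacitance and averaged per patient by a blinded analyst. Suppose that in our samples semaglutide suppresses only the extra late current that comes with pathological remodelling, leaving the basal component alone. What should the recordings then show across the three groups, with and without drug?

I'll treat each recording as a basal current plus an extra component from remodelling. Both pressure overload and end-stage failure should add that component, and dividing by capacitance removes the simple effect of larger cells.

My hesitation is whether transplanted hearts represent the basal state. Rejection, or hypertrophy from hypertension and immunosuppression, could raise their late current. To erase the contrast, though, much of that group would need remodelling comparable to severe stenosis or failure. These are stable recipients at scheduled biopsy, so significant rejection should be uncommon and other changes generally milder. Their routine histology and echocardiograms can identify exceptions.

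With DMSO, I therefore expect low late current density in the non-failing group and a larger inward current in both disease groups, possibly largest in heart failure, although your premise does not fix that order. Semaglutide should reduce it in both disease groups towards the non-failing level, reaching about that level if suppression is complete, without abolishing the current. Non-failing cells should show little or no change. The key result is a group-by-treatment interaction, with larger absolute reductions where the excess is greater. The effect need not deepen between 50 and 300 nmol/L if it is already saturated.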